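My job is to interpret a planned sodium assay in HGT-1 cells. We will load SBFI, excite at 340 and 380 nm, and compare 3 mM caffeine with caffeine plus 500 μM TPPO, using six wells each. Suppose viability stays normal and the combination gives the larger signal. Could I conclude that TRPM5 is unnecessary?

That inference needs the added compound to do just one thing. If it also moves the readout the opposite way, I see only the sum, and a real contribution can vanish. I remember valinomycin, which should accelerate a charge-moving enzyme by discharging membrane voltage, but also inhibits one nitric oxide reductase directly and can hide the acceleration.

For me, the hidden effect would be reduced entry through TRPM5, and the cover would be any signal that TPPO adds. I might even decide that the channel restrains sodium entry. Healthy cells would not exclude that mistake.

So I could conclude nothing about TRPM5. In this line, 500 μM TPPO is itself about as strong a stimulus as caffeine, possibly through other channels, and the mixture reads about twice as high above baseline. TRPM5 knockdown nevertheless removes most of the caffeine response. With nicotine lowering resting sodium and 9-phenanthrol overlapping the dye, knockdown must be my primary test for TRPM5 or TRPM4. I'll verify it by qPCR, calculate each group's response as R(caffeine)/R(vehicle) − 1 from the fluorescence ratios, and compare with non-targeting controls.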